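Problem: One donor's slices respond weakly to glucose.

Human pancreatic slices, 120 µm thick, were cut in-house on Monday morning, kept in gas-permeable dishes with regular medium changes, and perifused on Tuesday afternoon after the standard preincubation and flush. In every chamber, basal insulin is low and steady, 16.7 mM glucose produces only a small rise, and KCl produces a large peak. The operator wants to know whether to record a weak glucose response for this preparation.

Record the weak response once the routine checks pass. Slices can give misleadingly low responses on the day they are cut, and probably on the day a shipment arrives, because they need about 24 hours in well-oxygenated culture to recover. These slices never traveled and spent more than a day in gas-permeable dishes, so they have already had that recovery.

Confirm the glucose concentrations, the 37 °C chamber temperature and the flow rate. Check that the assay controls passed and that the samples fall within the standard curve. Then divide each fraction's insulin by mean basal insulin to obtain the stimulation index, and calculate the area under the curve for the high-glucose period. Report absolute secretion alongside it.

The low, steady baseline argues against leakage depressing the index, and the KCl peak shows that the cells can release insulin when depolarized. Keep Tuesday's run as this preparation's baseline. Donors vary widely, so a weak response alone does not establish disease.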